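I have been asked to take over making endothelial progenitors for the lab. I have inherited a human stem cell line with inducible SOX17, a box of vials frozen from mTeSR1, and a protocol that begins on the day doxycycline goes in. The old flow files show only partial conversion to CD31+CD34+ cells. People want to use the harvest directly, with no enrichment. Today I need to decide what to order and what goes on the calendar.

The purity of a SOX17/FGF2 conversion depends partly on what the cells were growing in before day 0. So my calendar must start earlier than this protocol does. Cells accustomed to albumin-free E8 can reach about nine in ten double-positive, while unadapted cultures may stop near six in ten. If I simply carried on with mTeSR1 and pushed the FGF2, I could spend weeks on a response that flattens around 25 ng/mL.

I will order E8, thaw with Y-27632 overnight, let the cells recover in their old medium, and then allow three E8 passages before banking. Three is my working choice, since no minimum is established.

Then I will give at least 500 ng/mL doxycycline for five days, replate more sparsely on day 2, and add 25 ng/mL FGF2 from that point. I will stain for CD31, CD34 and VE-cadherin on days 5–8.

I cannot assume my line will benefit equally, as the evidence is narrow. I will therefore keep some cells in mTeSR1 and give them identical induction and harvest days.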